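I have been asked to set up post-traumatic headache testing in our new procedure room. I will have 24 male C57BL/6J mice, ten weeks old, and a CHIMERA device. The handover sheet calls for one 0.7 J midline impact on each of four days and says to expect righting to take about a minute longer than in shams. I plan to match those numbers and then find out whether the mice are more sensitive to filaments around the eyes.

The sheet says "midline" without saying where along the midline, and that decides whether I get allodynia. Hits over bregma lower periorbital thresholds by roughly 0.8 g six days later. The same hits about 5 mm forward leave thresholds near sham. Since both delay righting by close to a minute, I could match every number I have been given and still lack the behavior I am supposed to study.

So my first job is positioning. I will use external landmarks to fix each head with bregma centered on the piston's path, then ink the piston and look at where it actually touches. I will randomize twelve mice to the four daily 0.7 J impacts under isoflurane and twelve to the same anesthesia alone. Six days after the last impact, I will measure periorbital von Frey thresholds with the groups concealed from me.

Righting time will go in my records as a measure of unconsciousness. I am adding "center over bregma and verify with ink" to the sheet, and I will judge allodynia from thresholds against sham.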